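Dear student,

On the floor of a migration well, there can be cells that crossed the membrane overhead and then fell off. Staining only the membrane misses them, so a treatment that weakens their grip seems to stop them moving.

Worm extracts hide things too. Without detergent, a gentle clearing spin sediments membranes and their attached proteins. A mutant with more of a protein in that sediment appears to contain less. Both measurements confuse where something ends up with how much exists.

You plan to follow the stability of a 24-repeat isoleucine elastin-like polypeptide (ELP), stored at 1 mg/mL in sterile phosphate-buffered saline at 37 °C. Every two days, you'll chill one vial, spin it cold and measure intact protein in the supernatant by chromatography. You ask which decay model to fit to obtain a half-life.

Before fitting anything, notice that you measure only one compartment, and that the share reaching it could change with time. Intact ELP in the pellet would be overlooked like the fallen cells or the sedimented worm protein. If that share grows during storage, you would report degradation that never occurred.

Short, hydrophobic leucine ELPs can stay aggregated far below their assembly temperature, even when longer ones redissolve, especially above about 0.4 mg/mL. Results vary among labs, and for isoleucine this is only my suspicion. Check early and late vials by running matched portions of pellet and supernatant on an SDS gel. Ordinarily I would minimize time above the transition, but warm storage is your experiment, so avoid only the extra warming. Bath sonicate on ice before each cold spin, starting with 30 minutes. Fit the supernatant values only if the pellets prove nearly free of ELP. Otherwise, measure intact protein in both fractions and fit the sum.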